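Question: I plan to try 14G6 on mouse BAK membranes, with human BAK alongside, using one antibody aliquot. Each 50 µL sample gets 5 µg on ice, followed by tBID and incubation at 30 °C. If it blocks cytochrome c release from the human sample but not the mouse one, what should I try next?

Best answer: Most people would suspect spoiled antibody, but the same aliquot working on human BAK would exclude that.

Notice instead that different materials get one handling temperature. Whichever it suits less will look worse than it is. In mapping accessible DNA, fixed nuclei give weaker promoter signal at the temperature used for unfixed nuclei than in a hotter reaction.

Your borrowed temperature is the ice, and it could make you abandon a working inhibitor. 14G6 binds mouse BAK slowly, possibly because it must displace a loop, so tBID arrives while much of the target is still free.

Next, pre-incubate the same dose for 30 minutes at 30 °C before adding tBID. Keep an iced set, and add warmed tubes without tBID, with and without antibody. Look for a stronger native gel shift accompanying better inhibition before you decide on species reactivity.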